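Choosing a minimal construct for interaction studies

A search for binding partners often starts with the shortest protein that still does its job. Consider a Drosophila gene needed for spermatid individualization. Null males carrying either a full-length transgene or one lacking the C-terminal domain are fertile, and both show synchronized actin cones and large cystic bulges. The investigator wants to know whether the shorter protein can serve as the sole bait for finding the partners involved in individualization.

That choice assumes complete rescue, which remains unproven. Roughly half the cysts can fail despite synchronized cones, while the others provide sperm, so the deleted domain could still recruit an important partner. How commonly failure hides this way is unknown. Before choosing, examine mature cysts by transmission electron microscopy in several males of each rescue line and matched wild-type controls. Record individual membrane enclosure and cytoplasm clearance as separate scores, since enclosure can succeed alone. Adopt the shorter bait only if both match controls within a predetermined margin.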